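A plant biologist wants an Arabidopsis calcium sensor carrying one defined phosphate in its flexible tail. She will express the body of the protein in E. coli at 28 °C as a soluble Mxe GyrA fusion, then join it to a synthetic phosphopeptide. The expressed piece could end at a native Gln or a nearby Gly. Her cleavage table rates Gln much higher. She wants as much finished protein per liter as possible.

**Which ending should she try first, and why?**

She should try Gly, keeping Gln as a backup. Final yield multiplies expression, survival to harvest, thiolysis and ligation, so a cleavage ranking covers just one factor. Gln, like Lys and Arg, can lose approaching half of the fusion to hydrolysis in the bacteria, and the released fragment cannot ligate. With Gly, expect a loss of roughly a tenth or less.

**How can she get enough thioester from a supposedly poor junction?**

She should load chitin without thiols, then apply 200 mM MESNA in strongly buffered HEPES, pH 7.4, for 12 hours or longer at room temperature. Gly can give good recovery under these conditions. The thioester weighs 124 Da more than the free acid.

**How will she know the choice suits her protein?**

Results vary among laboratories, so she needs a pilot. On a thiol-free gel, she divides the free intein and fusion intensities by their respective masses. The intein's share of the sum estimates premature loss. She should also inspect the beads after cleavage and try ligating near 1 mM.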